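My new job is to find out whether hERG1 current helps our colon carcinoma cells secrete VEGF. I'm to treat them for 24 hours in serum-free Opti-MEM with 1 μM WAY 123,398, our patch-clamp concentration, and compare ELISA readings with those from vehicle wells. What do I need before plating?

I need a dose that works in medium. Although 1 μM nearly abolishes the current in saline, it blocks far less after 15 minutes in warm Opti-MEM. I'll incubate it and higher doses with cells for 24 hours, then test those media on voltage-clamped hERG1 cells against drug-free medium.

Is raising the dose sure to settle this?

No. At 40 μM, strong block lasts a day, but high doses can also inhibit EAG channels. I'll run a series reaching verified block, include an EAG-expressing line lacking hERG1, and call any null without verified block inconclusive.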